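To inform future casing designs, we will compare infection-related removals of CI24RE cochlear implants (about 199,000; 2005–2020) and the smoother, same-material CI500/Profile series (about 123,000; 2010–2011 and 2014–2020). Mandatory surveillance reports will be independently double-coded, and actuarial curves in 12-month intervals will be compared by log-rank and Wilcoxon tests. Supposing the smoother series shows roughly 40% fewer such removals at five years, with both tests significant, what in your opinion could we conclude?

I picture a staphylococcus landing on the casing during surgery. In its first minutes it meets a film of host protein, and over the next hours it faces antibiotic and neutrophils. On an open, smooth face it is exposed, whereas in a recess it can shelter, build biofilm and persist for months. The materials are the same, so geometry could plausibly change its fate. It is counted only when it forces a removal, but five years should capture most such infections.

Would it have had an easier time in 2005, when only the older model was available? Sterility, training and prophylaxis could have changed, so I need to size that. A 40% reduction means the older model's rate is about 1.7 times higher. If roughly a third of those devices went in before 2010, their rate would have to be about three times the later rate to explain the whole gap. Aseptic technique and perioperative antibiotics were already routine by 2005, and the two series overlap for about nine calendar years. Some contribution from era is plausible, but a change that large seems unlikely. Restricting the comparison to shared implantation years would check it cheaply, and the actuarial method already handles unequal follow-up.

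I also wonder whether the bacterium benefits from something other than recesses. The newer casing is thinner too, which could mean less tension on the overlying skin and fewer breaches. That affects which feature deserves the credit, although it would still be a benefit of the design.

I would conclude that the CI500/Profile series has a real, substantially lower rate of infection-related removal, most likely due in good part to its casing design. That supports smooth, low-profile casings with few recesses in future devices. I would report the absolute five-year difference alongside the 40%, and describe it as observational evidence for the overall design, since it does not isolate smoothness.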